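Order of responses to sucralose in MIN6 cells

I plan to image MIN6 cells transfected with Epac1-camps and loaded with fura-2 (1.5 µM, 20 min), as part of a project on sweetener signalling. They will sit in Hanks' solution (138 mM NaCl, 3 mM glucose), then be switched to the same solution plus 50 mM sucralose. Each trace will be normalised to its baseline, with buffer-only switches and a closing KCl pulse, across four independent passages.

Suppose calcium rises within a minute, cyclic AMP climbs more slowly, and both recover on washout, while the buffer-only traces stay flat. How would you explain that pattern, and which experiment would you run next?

The likeliest explanation is that sucralose activates a T1R3-containing sweet receptor coupled to both messengers, and I would next test whether knocking down T1R3 removes the responses.

Phospholipase C signalling and depolarisation can raise calcium within seconds, whereas cyclic AMP accumulates as synthesis outpaces breakdown. It could be driven directly through Gs or secondarily through calcium-sensitive adenylyl cyclases, and timing alone cannot separate these. Recovery on washout and a normal KCl response would argue against damage.

The sucralose does add roughly 17% to the osmolarity, but shrinkage is an unlikely source of this pattern. In beta cells, swelling promotes depolarisation and calcium entry, while modest shrinkage tends to dampen them. Knockdown and control cells will also share the same osmotic step.

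Compare T1R3 siRNA with non-targeting siRNA, confirming knockdown and preserved KCl responses. Loss of both signals would place them downstream of the receptor. Then repeat the stimulus with calcium clamped by BAPTA-AM. A surviving cyclic AMP rise would indicate parallel branches, while its loss would suggest that calcium drives it.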